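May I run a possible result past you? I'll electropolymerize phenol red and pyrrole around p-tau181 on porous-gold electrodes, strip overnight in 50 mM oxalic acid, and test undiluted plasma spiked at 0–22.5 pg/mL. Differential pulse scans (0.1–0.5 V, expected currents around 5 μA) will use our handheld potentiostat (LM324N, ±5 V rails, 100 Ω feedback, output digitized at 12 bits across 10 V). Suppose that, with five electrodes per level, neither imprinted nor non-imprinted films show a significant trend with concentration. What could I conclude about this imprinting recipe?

An imprinted film reports binding through a change in current: protein occupies the cavities, hinders electron transfer, and usually lowers the peak by some fraction. The potentiostat turns that current into a voltage across its feedback resistor and then digitizes it, so I need to know whether a fraction of your peak is big enough to register.

With 100 Ω feedback, 5 μA gives 0.5 mV. Twelve bits across 10 V gives steps of about 2.4 mV, equivalent to roughly 24 μA. Your entire peak is therefore about a fifth of one step, and a 10% change on binding would be about a fiftieth. Differential pulse voltammetry then subtracts two of these coarse readings, so you'd mostly get zeros and occasional one-step jumps. Heavy averaging with suitable noise can recover some resolution, but five electrodes per level won't bridge that gap. The LM324's offset of a few millivolts also exceeds the signal, although the subtraction cancels its steady part.

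So, unless there's a gain stage you haven't mentioned, you could conclude nothing about the recipe. An excellent imprint and a useless one would both look flat. The non-imprinted control doesn't help, because it passes through the same inadequate readout.

I'd change the feedback resistor to about 100 kΩ. Then 5 μA gives 0.5 V, and one step is about 24 nA, or 0.5% of the peak. Check that background and pulse charging currents stay within range, since the LM324 only swings up to about +3.5 V on those rails, and add a small feedback capacitor for stability. Verify it with a dummy resistor, then compare a ferricyanide scan against a benchtop instrument.

After that, repeat the series in buffer and plasma. If it's still flat, you can start asking about template removal, affinity and plasma fouling.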